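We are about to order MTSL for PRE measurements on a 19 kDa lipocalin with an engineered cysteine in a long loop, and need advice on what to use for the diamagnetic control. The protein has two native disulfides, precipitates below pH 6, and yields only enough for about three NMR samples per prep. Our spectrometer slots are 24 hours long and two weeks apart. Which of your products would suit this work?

The best fit is the acetylated diamagnetic analogue of MTSL, often listed as acetyl-MTSL or dMTSL, ordered alongside MTSL itself. It attaches through the same chemistry and is nearly the same size, so it gives a matched control without exposing your disulfides to a reductant. Around 10 mg of each is ample for several preps.

The usual alternative is to reduce the MTSL sample with ascorbate, which saves protein and generally spares disulfides. However, reduction can take hours of your slot, and unbuffered ascorbic acid could take you below pH 6. If material runs short, use three to five equivalents of fresh sodium ascorbate adjusted to your sample pH, and confirm that peak recovery is complete. Avoid DTT or TCEP after labelling, since both remove the tag.

I would split each prep into two matched samples and freeze the remaining third unlabelled, provided it tolerates thawing. Label at about 50 µM protein and pH 7 to 7.5, with tenfold reagent overnight at 4 °C in the dark. Make stocks in dry acetonitrile or DMSO and store them at −20 °C. Afterwards, exchange both samples thoroughly into the same batch of buffer.

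Your engineered cysteine may be capped or dimerised after expression, so check it with Ellman's reagent first. If it needs freeing, try 0.5 to 1 mM DTT briefly on ice with a small aliquot, then desalt and label immediately. Intact mass should show exactly one addition, about 184 Da for MTSL, and the control HSQC should confirm the native fold.

Label a day or two before your slot and record both samples within it, because a fortnight's ageing could look like a PRE. Allow roughly ten hours each for an interleaved measurement with two relaxation delays. As the loop is probably mobile, model the label as an ensemble when calculating distances.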